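To rank malaria vaccines, immunologists measure how much rabbit antibody is needed to halve parasite growth. Repeated assays of one cohort's sera can agree, while a new cohort given the same vaccine differs, for unknown reasons. Precision obtained with one ingredient held constant says nothing about what happens when it is replaced. Consider an ecological case.

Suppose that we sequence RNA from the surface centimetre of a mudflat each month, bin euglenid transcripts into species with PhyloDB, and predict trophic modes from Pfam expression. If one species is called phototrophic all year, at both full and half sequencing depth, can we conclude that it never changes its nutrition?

Halving the reads corresponds to assaying the same sera again, and the database corresponds to the cohort. Transcripts unlike the reference are probably lost at either depth, so a steady call could conceal a seasonal change. Unlike the rabbit experiment, this one needs no new material, because the reads can be reused.

In coastal dinoflagellates, one binning database can give year-round phototrophy where another gives a heterotrophic summer. Whether euglenids behave similarly must be checked. Bin again with EukProt under identical settings, confirming that both databases cover the species. Then follow photosynthesis and digestion transcripts in each bin through the year, since even agreed calls can be wrong. Conflicting calls leave the question open. If calls and pathways agree, report that no shift is predicted, which still does not exclude feeding alongside photosynthesis.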